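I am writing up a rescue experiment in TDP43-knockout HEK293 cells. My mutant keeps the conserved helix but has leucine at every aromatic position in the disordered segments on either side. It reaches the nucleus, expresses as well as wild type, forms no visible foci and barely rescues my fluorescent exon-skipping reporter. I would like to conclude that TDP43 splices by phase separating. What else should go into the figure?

The figure needs a narrower mutant, which may reverse your conclusion. Your construct also lacks two tryptophans that support skipping even though droplets can form without them. Keeping the helix does not compensate for their loss.

1. Change only the phenylalanines in the C-terminal disordered segments to serine, retaining the tryptophans, tyrosine and helix. Expect condensation to be blocked and most splicing to remain.

2. Separately, replace only the two flanking tryptophans. Expect droplets with impaired splicing.

3. Score condensation at matched nuclear concentrations, then confirm with purified full-length protein, with and without RNA.

4. Divide skipping-dependent fluorescence by constitutive fluorescence in each cell, and plot it against TDP43 abundance. Include wild type, a disordered-domain deletion and an RNA-binding deletion.

5. Check endogenous exons in stable lines near normal expression, because the reporter can exaggerate defects.

One mutant that works without condensing outweighs the failure of your broader one. If you get that result, say that visible condensation is unnecessary for these splicing events, leaving submicroscopic assemblies and neuronal functions open.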